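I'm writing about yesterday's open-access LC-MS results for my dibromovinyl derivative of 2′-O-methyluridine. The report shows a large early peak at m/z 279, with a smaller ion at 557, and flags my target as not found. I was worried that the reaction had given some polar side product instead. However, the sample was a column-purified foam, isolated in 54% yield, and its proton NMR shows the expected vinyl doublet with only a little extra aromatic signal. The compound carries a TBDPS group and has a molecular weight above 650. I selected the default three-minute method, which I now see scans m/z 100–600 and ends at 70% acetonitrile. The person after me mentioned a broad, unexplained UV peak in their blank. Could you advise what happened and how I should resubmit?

Your compound is very probably fine, and the method simply could not see it. The ions at 279 and 557 match protonated triphenylphosphine oxide and its proton-bound dimer. This olefination by-product ionises so well that a trace can dominate, and it explains your extra aromatic signal.

Your target lies above the scan range and is probably too lipophilic to elute in that gradient. The broad peak in the next blank was likely your compound emerging late, so please tell the facility manager, who can flush the column with strong organic solvent.

Resubmit at about 0.05–0.1 mg/mL in acetonitrile, using a gradient to 95–100% acetonitrile with a hold of three to five minutes. Scan m/z 100–1000 in both polarities, monitor 260 nm and follow with a blank. Look for a late peak with the 1:2:1 dibromine pattern, spaced two mass units apart. Check the sodium and ammonium adducts and the deprotonated ion, since the protonated molecule may be weak. Automatic matching can miss the cluster, so inspect the spectrum yourself.

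If nothing appears, request direct infusion. To quantify the phosphine oxide, compare the aromatic integral with the ten protons expected for TBDPS, assigning the excess to its fifteen. A few percent rarely warrants another column.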